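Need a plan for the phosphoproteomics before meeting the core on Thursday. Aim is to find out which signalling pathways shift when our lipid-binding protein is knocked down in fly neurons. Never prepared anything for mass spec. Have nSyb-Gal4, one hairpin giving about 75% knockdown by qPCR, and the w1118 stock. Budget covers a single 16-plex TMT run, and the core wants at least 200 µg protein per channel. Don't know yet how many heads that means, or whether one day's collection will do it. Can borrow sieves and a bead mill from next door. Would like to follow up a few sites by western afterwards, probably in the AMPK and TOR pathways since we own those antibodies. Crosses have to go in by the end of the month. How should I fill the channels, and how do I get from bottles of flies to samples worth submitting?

I'd run six knockdown samples, five of nSyb-Gal4 crossed to a hairpin with no fly target (such as mCherry, in the same vector, background and landing site), and five of your hairpin crossed to w1118. Order that control now, because background alone can shift phosphorylation, and driving any hairpin in neurons may raise head phospho-AMPK. If it's late, delay the crosses if you can, since driver crossed to w1118 would leave AMPK-related hits inconclusive. Use separate bottles for each replicate, and require hits to differ from both controls.

Budget 200 heads of one sex per channel, which should leave some for westerns, and check yield with a practice extraction. Start three bottles per replicate at 25°C, pool two or three days of eclosion, and age about five days.

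Snap-freeze fed flies in liquid nitrogen without CO2, at the same hour, alternating genotypes, since AMPK and TOR respond quickly to stress. Vortex frozen, then shake through chilled 710 and 425 µm sieves; heads stay on the finer one. Bead-mill cold in the core's buffer, typically 8 M urea with 50 mM TEAB and protease and phosphatase inhibitors. Avoid Tris and heating. Spin, avoid the fat layer, quantify by BCA and store at −80°C.

On Thursday, confirm who does digestion and phosphopeptide enrichment, and ask for randomised channels and an unenriched fraction to correct for protein abundance. Blot phospho-AMPK and phospho-S6K before submitting, since mass spec may miss those sites. Measure any AMPK change against the driven control hairpin, adding two unrelated hairpins to follow-up blots to gauge variation between lines.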